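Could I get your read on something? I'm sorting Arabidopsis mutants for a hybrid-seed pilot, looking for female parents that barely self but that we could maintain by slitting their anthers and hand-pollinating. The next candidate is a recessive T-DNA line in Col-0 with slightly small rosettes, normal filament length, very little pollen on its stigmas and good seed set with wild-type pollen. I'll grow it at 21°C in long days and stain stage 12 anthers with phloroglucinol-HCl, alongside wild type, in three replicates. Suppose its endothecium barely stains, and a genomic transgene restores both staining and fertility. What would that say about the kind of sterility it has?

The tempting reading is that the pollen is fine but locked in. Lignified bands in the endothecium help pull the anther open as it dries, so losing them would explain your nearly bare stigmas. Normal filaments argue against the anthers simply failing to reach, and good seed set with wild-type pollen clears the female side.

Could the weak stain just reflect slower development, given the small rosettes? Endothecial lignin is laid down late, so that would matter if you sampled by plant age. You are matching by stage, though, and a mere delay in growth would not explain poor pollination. The bigger question is whether a pale endothecium is a faulty one. Phloroglucinol reacts chiefly with lignin aldehydes, so a change in composition could remove the color and leave the bands in place. I couldn't predict from chemistry how those anthers would behave. The answer rests on limited experimental evidence: anthers can lose nearly all staining, keep roughly normal lignin autofluorescence and open as usual, with little pollen released because most of it aborts.

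Rescue would not distinguish that from trapped pollen. It ties both traits to one gene without showing that one causes the other, and the small rosettes suggest that this gene may act in several places. You would risk selecting a line with almost nothing usable inside the anthers you slit.

I would record a male fertility defect of undetermined cause, and separately note altered lignin content or composition. Two observations beside wild type will sort it out: whether the anthers have opened by stage 13, and whether Alexander staining of intact anthers shows full purple grains or collapsed green ones. Only good pollen held in closed or late-opening anthers would make this the female parent you want.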